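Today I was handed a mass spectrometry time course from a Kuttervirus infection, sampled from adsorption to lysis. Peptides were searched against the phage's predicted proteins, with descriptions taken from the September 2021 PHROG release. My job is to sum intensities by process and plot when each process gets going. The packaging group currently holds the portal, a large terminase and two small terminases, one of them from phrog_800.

A quick sum would probably credit packaging with an enzyme that prepares DNA precursors. Confident peptide and family matches cannot validate a family's name, and two small subunits is one more than I expect. I'll map both genes and compare their protein profiles with pdb70. If the phrog_800 gene is remote from the terminase pair, has nucleotide metabolism neighbors and broadly matches deoxynucleoside kinase structures, I'll regroup it as a putative kinase and log the original label and my reasons. Its activity remains untested. If the clues conflict, I'll plot it separately as uncertain.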